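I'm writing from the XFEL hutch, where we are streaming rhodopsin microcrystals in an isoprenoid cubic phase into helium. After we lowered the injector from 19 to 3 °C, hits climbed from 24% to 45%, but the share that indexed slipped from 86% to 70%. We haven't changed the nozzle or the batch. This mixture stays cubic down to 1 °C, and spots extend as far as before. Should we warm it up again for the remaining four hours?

Stay cold. Multiply your two rates: you now index about 32 frames per hundred shots, against 21 before. The indexing percentage alone hides that gain.

Cooling probably stiffened the lipid, so it comes out thicker and bunches up under the pulses instead of snapping off. Each pulse then crosses more material, giving more hits and more multiple-crystal patterns.

This explanation has had little testing, so confirm it. Compare dozens of stream widths from warm and cold video with the beam on, and look for superimposed lattices among the failures. If they are common, try multi-lattice indexing before considering dilution.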